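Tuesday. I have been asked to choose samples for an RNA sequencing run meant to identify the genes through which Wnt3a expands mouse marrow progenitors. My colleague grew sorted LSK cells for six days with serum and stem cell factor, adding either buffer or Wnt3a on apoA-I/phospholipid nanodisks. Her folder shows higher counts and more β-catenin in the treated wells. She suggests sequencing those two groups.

That contrast would mix Wnt3a's genes with the response to the particles. Bare disks can raise total and LSK numbers themselves, so I could end up calling a carrier-driven growth signature a Wnt program. Her blot cannot exclude this, because disks can expand cells without measurably stabilizing β-catenin. I do remember HDL restraining progenitors, but fat-fed mice and LDL-stimulated cells are poor guides to these wells.

I need new cultures with a third group receiving empty disks, matched for lipids, apoA-I, dose, detergent and feeding. Before paying for libraries, I will calculate LSK numbers as viable count times LSK fraction. For those and the totals, I will take empty over buffer and loaded over empty within each sort.

I expect empty disks to beat buffer, although the evidence is narrow enough that I want our own counts. Loaded versus empty, paired by sort, will supply the Wnt3a gene list. Empty versus buffer will show what the carrier changes.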